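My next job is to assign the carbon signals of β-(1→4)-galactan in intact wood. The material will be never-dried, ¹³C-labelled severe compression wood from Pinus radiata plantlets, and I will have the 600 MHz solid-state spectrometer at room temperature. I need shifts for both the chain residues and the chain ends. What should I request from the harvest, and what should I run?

Above all, I must request opposite wood too. My instinct would be INADEQUATE on compression wood alone, but with either direct or cross polarisation (CP), that distinguishes only about two of each residue's six carbons. I could easily mistake such a spectrum for a shortage of galactan.

I need CP proton-driven spin diffusion (PDSD) on both tissues, run identically: 30 ms mixing, 1 ms ramped contact, 2 s recycling, 12 kHz spinning and about 7 ms of indirect acquisition. Both get 50 Hz exponential broadening directly and a squared sine bell indirectly.

Then I will take slices at 78.5 ppm for 4-linked residues and 69.5 ppm for terminal ones, and calculate compression − k × opposite. I will start by matching cellulose C4 at 89 ppm, vary k, and keep only complete galactose patterns that stay put.

That gives me every shift. It won't give amounts, since CP favours rigid material and opposite wood has some galactan and differs in other polymers. I will book time for two samples and promise assignments only.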